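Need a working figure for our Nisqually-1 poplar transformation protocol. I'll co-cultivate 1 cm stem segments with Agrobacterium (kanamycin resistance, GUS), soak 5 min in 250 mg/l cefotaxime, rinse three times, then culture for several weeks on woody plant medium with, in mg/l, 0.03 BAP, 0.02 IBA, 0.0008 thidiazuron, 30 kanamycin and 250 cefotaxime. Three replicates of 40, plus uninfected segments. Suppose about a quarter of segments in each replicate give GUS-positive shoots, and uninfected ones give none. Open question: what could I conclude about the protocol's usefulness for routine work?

If this protocol later disappointed me, what would the uninfected segments have missed? My first thought is surviving Agrobacterium, which can express GUS if the gene lacks an intron. But these are newly formed shoots, scored after washing and several weeks on cefotaxime. Bacteria could persist, yet they would tend to give patchy staining at surfaces or cut ends. To overturn the result, they would have to mimic stained leaf tissue in most of the positive shoots, which I find unlikely. Transient expression should also have faded by then.

My other thought is chimeras. Kanamycin at 30 mg/l is fairly mild, and transformed cells can shelter their neighbours, which uninfected segments cannot reveal. However, I am counting GUS-positive shoots, so outright escapes are already excluded. Some positives may be sectored, but even losing half would leave about five useful segments per 40, which is still workable.

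I would conclude that the protocol is useful for routine Nisqually-1 transformation, with a working figure of about 25% of segments giving GUS-positive shoots, or roughly ten per batch of 40. That is a good yield for a genotype that is often difficult to transform. I would count one independent line per positive segment, allow some extra segments for losses at rooting or for less benign constructs, and confirm the lines I keep by PCR and uniform staining of new leaves.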